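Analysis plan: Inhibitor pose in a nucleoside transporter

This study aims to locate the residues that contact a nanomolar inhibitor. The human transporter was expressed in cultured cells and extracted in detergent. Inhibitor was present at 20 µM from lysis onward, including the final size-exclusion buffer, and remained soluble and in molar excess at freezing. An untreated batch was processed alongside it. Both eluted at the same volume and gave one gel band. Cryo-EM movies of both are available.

We will follow the standard workflow for a ligand complex. Occupancy becomes doubtful when a compound is offered only during extraction and purification continues without it, because tight binding in membranes does not guarantee retention in detergent. Our purified protein remained in excess inhibitor until vitrification, so no separate loading experiment is needed. The matching elution volumes also leave no larger species to identify.

1. We will process the datasets independently through motion correction, contrast transfer function estimation, classification and refinement.

2. We will estimate global and local resolution from independent half maps.

3. We will build the protein, then compare the two pockets at matched resolution and sharpening.

4. We will fit the inhibitor into density specific to the treated sample and refine it with geometric restraints.

5. We will report residues within 4 Å of the ligand, along with any conformational differences.

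Because laboratories have had mixed outcomes with ligands in detergent, the analyst should confirm the feature in each half map and flag any poorly resolved portion of the pose.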